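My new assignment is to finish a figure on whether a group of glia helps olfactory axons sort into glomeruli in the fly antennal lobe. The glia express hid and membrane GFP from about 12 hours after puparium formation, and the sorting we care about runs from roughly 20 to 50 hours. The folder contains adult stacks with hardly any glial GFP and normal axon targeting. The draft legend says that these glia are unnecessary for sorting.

Before I keep that legend, I need to know what the axons actually encountered. The driver has only an eight-hour head start, in which Hid must build up, kill the glia and leave time for clearance. Pupal neurons can retain around half their membrane signal after two days, even when adults retain almost none. That is only a rough guide from one cell type, but my glia could plausibly have been present throughout sorting.

I will dissect at 20, 35 and 50 hours, with GFP-only controls at every age. For each brain, I will divide mean GFP by mean neuropil stain in matching sections. Averaging those ratios by group, dividing ablated by control and subtracting from one gives the loss.

I also want a driver that starts at least 36 hours before sorting, provided the lobe still forms and its inputs arrive. Its adults may look equally ablated, so the pupal measurements will decide between the drivers. If targeting errors emerge with earlier removal, lingering glia probably masked them. The legend can claim independence only for the hours when the glia were largely gone.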